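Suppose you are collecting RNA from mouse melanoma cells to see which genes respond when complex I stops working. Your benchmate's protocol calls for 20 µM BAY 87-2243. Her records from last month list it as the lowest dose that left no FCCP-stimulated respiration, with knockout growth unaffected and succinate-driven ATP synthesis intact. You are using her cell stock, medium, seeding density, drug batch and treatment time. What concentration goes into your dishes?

Most of you would simply use her 20 µM, and you would be right. Borrowed doses cause trouble when they cross into a different model, where full blockade can require many times more drug. Here, the dose was established in the very cells and conditions you are using. It removed maximal respiration, and the unaffected knockouts support its specificity, however large the number may look. So treat your dishes at 20 µM, include matched DMSO controls, and collect the RNA as planned.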